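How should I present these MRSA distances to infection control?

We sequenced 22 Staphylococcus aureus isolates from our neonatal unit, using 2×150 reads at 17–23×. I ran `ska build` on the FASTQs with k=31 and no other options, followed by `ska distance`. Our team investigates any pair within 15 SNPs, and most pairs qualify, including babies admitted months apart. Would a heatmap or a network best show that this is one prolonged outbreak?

Your depth of 17–23× stands out, because you built from reads with the default filters. Recalculate before drawing anything, as those distances are probably too small.

SKA2 treats k-mers seen fewer than five times as errors. After losses at read ends and from quality filtering, plenty of your real k-mers will be that rare, and a SNP is only counted if its site survives in both isolates. You could be missing half or more, enough to pull unlinked babies inside your 15-SNP limit.

Run `ska cov` at k=31, making sure to include the 17× samples. Inspect the suggested cutoff and the histogram's trough, which is the more sensitive option for shallow data. Rebuild from the FASTQs with that `--min-count`, likely 3. Check that `ska nk` gives totals near your 2.8 Mb genome size, then compare distances and missing sites across thresholds.

Don't just double the old numbers, because the loss for real pairs is poorly established. Even after rebuilding, expect to miss around a tenth, so confirm borderline links by mapping. Put depth and threshold in your figure legend.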